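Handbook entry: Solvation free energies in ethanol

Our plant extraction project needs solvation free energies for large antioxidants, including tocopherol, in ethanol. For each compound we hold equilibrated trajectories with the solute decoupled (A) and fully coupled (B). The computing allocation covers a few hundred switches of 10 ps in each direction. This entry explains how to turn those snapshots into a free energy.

Most people first try linear soft-core coupling. Solvent then lingers inside the growing solute and is forced out late, wasting work. Add enveloping distribution sampling as follows.

1. Retain soft-core interactions, because overlaps still need softening.
2. Measure the mean μ and standard deviation σ of ΔU = U_B − U_A in each end state, using the switching energy definitions. Check that singular overlaps do not dominate, since these numbers set the path.
3. Set E = (1−λ)μ_A + λμ_B to give ΔU a moving target.
4. Start with s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). The negative sign matters most, because it strengthens coupling when solvent lingers and opens the cavity sooner.
5. Drive λ linearly both ways with U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)]. Count the changing offset in the work, since it changes the energy.
6. Apply the Bennett acceptance ratio and add μ_B, because the path ends at U_B − μ_B.
7. Compare dissipation, (⟨W_forward⟩ + ⟨W_backward⟩)/2, with a linear pilot, because the molecular evidence comes from water and may not carry over to ethanol.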